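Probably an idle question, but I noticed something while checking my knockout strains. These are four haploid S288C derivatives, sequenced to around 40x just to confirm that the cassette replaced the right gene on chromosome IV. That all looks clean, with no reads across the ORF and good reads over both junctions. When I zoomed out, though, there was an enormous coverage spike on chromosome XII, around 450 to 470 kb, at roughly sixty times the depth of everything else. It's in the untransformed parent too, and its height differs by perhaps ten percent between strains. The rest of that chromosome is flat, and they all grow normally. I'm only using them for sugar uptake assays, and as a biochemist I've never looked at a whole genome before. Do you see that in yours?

That spike is the ribosomal DNA, and it shows up in essentially every S. cerevisiae genome sequence. Nothing is wrong with your strains. The locus, called RDN1, is a tandem array of a 9.1 kb unit encoding the ribosomal RNAs, and lab strains typically carry about 100 to 200 copies. The reference genome includes only two, so reads from the whole array pile onto that short stretch. Sixty times the normal depth across two reference copies works out to roughly 120 copies, which is perfectly ordinary.

The ten percent difference between strains is also expected. The array gains and loses repeats through recombination, and library preparation adds some variation to the estimate. With the same spike in the parent and normal growth all round, there's no reason to expect an effect on sugar uptake.

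If you keep browsing, you'll probably also see high coverage of the mitochondrial DNA, a smaller spike at CUP1 on chromosome VIII, and uneven depth near telomeres and Ty elements. One that may catch your eye, given your assays, is HXT6 and HXT7 on chromosome IV. These hexose transporter genes are nearly identical, so many reads can't be assigned to one or the other, and the region can look patchy if your viewer hides ambiguous reads. The useful test is the one you've already applied: anything that looks the same in the parent wasn't caused by your knockout.

While the files are open, compare the median depth of each chromosome with the rest of the genome. Transformation occasionally yields a strain with an extra chromosome, which in a haploid shows as about double the depth along its whole length, and it only takes a minute to see. Otherwise, an empty ORF and good reads over both junctions are the confirmation you needed, so go ahead with the uptake assays.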